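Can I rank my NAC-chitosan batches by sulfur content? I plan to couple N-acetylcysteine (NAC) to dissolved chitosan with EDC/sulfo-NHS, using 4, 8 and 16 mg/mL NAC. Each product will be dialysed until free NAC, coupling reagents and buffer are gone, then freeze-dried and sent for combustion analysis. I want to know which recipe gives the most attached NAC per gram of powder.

Total sulfur counts every sulfur atom in a sample, whatever it is attached to, so it measures grafting when the grafted groups are the only source of added sulfur.

That condition fails when concentrated NAC is coupled to ultrathin chitosan on gold. There the film thins and sulfur binds the metal, so a larger reading can point to a damaged coating. Your chitosan is reacted in solution and recovered as a purified powder. You have no supported film to thin and no metal to gather sulfur, and your dialysis removes the small sulfur-containing molecules. The usual calculation is right.

1. Take a portion of the same chitosan through the procedure without NAC to serve as your blank.
2. Dry the blank and the products to constant mass, so that retained water does not dilute the results.
3. Submit replicate portions of each for sulfur analysis, with the instrument calibrated against its normal sulfur standard.
4. Subtract the blank's sulfur mass percentage from that of each product.
5. Convert the difference to loading. Each attached NAC contributes one sulfur atom, so NAC in mmol per gram of product = corrected sulfur mass percentage × 10 / 32.06. The factor of 10 turns mass percent into milligrams per gram, and 32.06 is sulfur's molar mass in milligrams per millimole.
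6. Average the replicates and compare the differences between recipes with the scatter. Independent preparations will tell you how reproducible the ranking is.

The result counts NAC whether its sulfur is present as a thiol or has oxidized to a disulfide, which suits your question about the total attached. Run all three concentrations as planned, and choose the recipe with the highest blank-corrected sulfur per gram.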